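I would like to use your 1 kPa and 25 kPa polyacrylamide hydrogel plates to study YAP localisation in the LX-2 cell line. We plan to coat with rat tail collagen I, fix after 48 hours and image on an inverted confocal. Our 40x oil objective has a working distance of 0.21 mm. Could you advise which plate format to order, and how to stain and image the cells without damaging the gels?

Choose a #1.5 glass-bottomed format, and confirm the hydrated gel thickness with the supplier before ordering. Your 0.21 mm must accommodate gel and cells, and oil objectives lose sharpness with depth, so aim for under 100 µm. Otherwise, order gels on removable coverslips and image them face down on a thin spacer, or use a longer-reach 20x.

Fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.2% Triton X-100 for 10, and block in 3% BSA for an hour. Apply anti-YAP overnight at 4 °C (start at 1:200), then secondary, DAPI and phalloidin for an hour.

Pipette against the wall, keep the gels wet and image in PBS, since alcohols and hardening mountants shrink them. Seed around 5,000 cells/cm², because crowding lowers nuclear YAP even on stiff gels.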